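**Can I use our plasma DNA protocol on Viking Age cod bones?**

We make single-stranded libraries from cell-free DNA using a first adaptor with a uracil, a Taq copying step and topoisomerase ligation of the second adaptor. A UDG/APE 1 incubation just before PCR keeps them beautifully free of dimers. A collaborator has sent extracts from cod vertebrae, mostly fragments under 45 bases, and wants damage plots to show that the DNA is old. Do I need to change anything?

**Accepted answer**

Yes, change the first adaptor. Reorder it with a dSpacer (a stable abasic mimic) where the uracil sits, and leave out UDG and APE 1. Ask for 5′ phosphorylation and HPLC purification, since unphosphorylated contaminants probably feed dimer formation. Keep Taq for copying, fill in at 72°C for five minutes before denaturing, and make sure your PCR enzyme tolerates uracil.

Digestion suits plasma because that DNA has hardly any uracil. In your cod, uracil is the very damage you want to plot. You might think the Taq copy keeps it safe, but that copy lacks its second adaptor until fill-in, which comes after the enzymes have acted. You can lose essentially the whole 3′ C-to-T rise and still get normal yield, mapping and 5′ damage. Why only one end suffers is unknown.

With the dSpacer you should see C-to-T climb at both ends. This hasn't been widely tested, so check with a shallow run. Include a blank and an input dilution series too, because dimers break through sooner than with digestion when DNA is very scarce.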